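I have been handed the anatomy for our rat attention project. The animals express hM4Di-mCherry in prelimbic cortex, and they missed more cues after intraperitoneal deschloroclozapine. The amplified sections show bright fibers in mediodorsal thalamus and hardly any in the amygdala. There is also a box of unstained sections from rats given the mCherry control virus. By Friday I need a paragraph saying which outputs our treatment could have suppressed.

What I need is the full reach of these neurons, and my slides only locate detectable receptor. An amygdala-bound axon might carry too little fusion protein to stain, yet lose output when the drug inhibits its soma. Free mCherry should trace it better, so I will open the control box. After checking that vector, injection, expression time and cortical labeling are comparable, I will stain and image both sets together. Any additional territory goes into my paragraph as possibly inhibited. If the controls prove unsuitable, I will describe receptor location and leave the projection range open.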